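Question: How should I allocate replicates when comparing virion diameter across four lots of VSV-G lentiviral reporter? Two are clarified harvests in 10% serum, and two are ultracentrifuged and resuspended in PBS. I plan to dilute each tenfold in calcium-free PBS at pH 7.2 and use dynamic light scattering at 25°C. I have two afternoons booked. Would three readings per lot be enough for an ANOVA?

Best answer: Before choosing a number, ask whether the object measured is the same unit in every lot. If an instrument takes an assembly for an individual, size per individual reads high, and repetition only makes the error more precise. In DNA cloning, two unrelated fragments in one circle can pass for a single insert, and more short reads won't stop the assembler hiding the joins.

Your lots differ in how much their virions will associate. The purified ones will probably read larger, and your ANOVA could declare a difference in virion diameter that is really a difference in serum.

This vector self-aggregates near 400-500 nm when serum is scarce relative to virus. Diluting in PBS leaves that ratio unchanged, while raising it disperses the clusters. Spend the first afternoon titrating serum up to 10% at several vector dilutions, counting what is carried over. Confirm dispersal by checking that the signal passes a 0.2 µm filter. On the second, run three independent dilutions per lot, matching serum per virion, calcium, standing time and pH, below 7.4. Include mock samples, because serum particles near 60 nm overlap dispersed virus and can obscure small differences.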